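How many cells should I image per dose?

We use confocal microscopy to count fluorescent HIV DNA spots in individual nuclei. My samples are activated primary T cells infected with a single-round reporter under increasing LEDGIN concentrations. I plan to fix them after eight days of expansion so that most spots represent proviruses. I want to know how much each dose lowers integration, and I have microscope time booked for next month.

Most people would simply image more nuclei, but that cannot correct the harvest date. Reporter-expressing cells appear to be outgrown while drug-silenced proviruses persist, which can flatten or invert your day 8 curve. Early imaging also counts unintegrated DNA, so measure integration around day 3 by nested Alu-LTR qPCR, normalized to a single-copy gene. Repeat around day 7 and divide late copies by early copies at each dose. If this ratio rises with dose, your spots describe persistence. Outgrowth is inferred from few donors, so check it in yours.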